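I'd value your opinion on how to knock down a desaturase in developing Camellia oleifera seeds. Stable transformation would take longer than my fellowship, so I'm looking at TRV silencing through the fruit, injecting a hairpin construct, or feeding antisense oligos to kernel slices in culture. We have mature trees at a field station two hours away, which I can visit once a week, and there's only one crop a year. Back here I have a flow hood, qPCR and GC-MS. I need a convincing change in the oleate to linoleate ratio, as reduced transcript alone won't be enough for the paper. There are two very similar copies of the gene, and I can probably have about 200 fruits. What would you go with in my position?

I'd use cultured kernel slices, but deliver the hairpin to them with Agrobacterium. Each weekly collection becomes a fresh attempt, with matched controls from the same kernel. It will need piloting, but treating attached fruit risks your season on fruit drop and patchy delivery.

1. Build a hairpin against about 300 bases shared by both copies, checking it against other desaturases and including DsRed in the vector.
2. Spend about 30 fruits testing delivery and slice survival as the kernels firm up. Then collect 25 weekly for five weeks during early oil accumulation, from at least three trees.
3. Vacuum infiltrate 1 to 2 mm slices at OD600 0.5 with acetosyringone, pairing each with an unrelated hairpin control. Cocultivate for two or three days, then move to MS with sucrose and timentin. Add ascorbate if they brown.
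4. Feed carbon-13 acetate from about day five for 48 hours, then compare labelled oleate and linoleate by GC-MS. This matters most, because existing oil is already rich in oleate and can hide a real effect.
5. Measure each copy by qPCR outside the hairpin region, and check phosphatidylcholine, which should shift before total oil.

If Agrobacterium performs poorly, switch to antisense oligos on slices, with scrambled controls. Put the remaining fruits into TRV, since success there would give you the stronger result in intact seeds. Split them between early and mid filling and follow survival to harvest, as young castor seeds tend to abort after injection, though that may not hold for camellia.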